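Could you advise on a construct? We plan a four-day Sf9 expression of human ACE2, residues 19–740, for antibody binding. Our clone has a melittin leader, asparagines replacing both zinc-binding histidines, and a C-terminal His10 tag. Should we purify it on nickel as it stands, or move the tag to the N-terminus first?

An enzyme left for days beside a possible substrate makes me pause, because reactions continue while you wait. A polymerase left in a finished reaction, for example, can turn spare primers into dimers. Wild-type ACE2, a zinc carboxypeptidase, probably removes its own C-terminal tag in culture, and so purifies badly despite normal secretion. The pocket-blocking mutation T371W gives about 10 mg/L, while EDTA protection gives a tenth of that at most.

Self-trimming requires catalysis, though, and without those histidines your protein has no working zinc site. Leave the tag where it is, and add neither EDTA nor another mutation. Load the filtered supernatant onto nickel, wash with 20 mM imidazole and elute with 300 mM.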